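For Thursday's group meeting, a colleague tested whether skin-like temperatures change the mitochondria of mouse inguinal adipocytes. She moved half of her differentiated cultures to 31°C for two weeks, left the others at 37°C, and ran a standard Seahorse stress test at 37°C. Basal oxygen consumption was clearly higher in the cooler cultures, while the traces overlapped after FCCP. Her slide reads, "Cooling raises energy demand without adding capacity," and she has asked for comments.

Keep the basal finding, which should hold at either assay temperature, but remove "without adding capacity." Warming these adapted cells appears to drive them close to their ceiling, and it speeds up the controls too. A maximum that is higher at 31°C can therefore look ordinary at 37°C.

Repeat with both groups side by side at 31°C and at 37°C. Compare background-subtracted maxima per unit of DNA, testing whether the gap depends on assay temperature. For Thursday, write, "Maxima were similar at 37°C, which can mask an increase. Capacity and reserve remain unresolved."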